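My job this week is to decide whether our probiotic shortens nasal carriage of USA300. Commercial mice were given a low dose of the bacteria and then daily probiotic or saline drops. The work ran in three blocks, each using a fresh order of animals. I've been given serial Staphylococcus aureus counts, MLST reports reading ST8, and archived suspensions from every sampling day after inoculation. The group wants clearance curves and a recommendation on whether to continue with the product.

These counts arise from whatever S. aureus lives in a mouse's nose, whether we put it there or it came from the breeder. A breeder's strain can also be ST8 and may prevent USA300 from settling. An apparent failure to clear could therefore come from a mouse that never carried USA300, and uneven numbers of such mice could create or hide a probiotic effect.

Before drawing curves, I'll spa-type the stock and 14 random colonies per positive sample, which detects a 20% minority about 95% of the time. Mismatches indicate another strain. With no samples from before inoculation, matches need genome comparison or a validated strain-specific marker.

I'll then multiply each count by its confirmed fraction and rebuild the curves, remembering that zero matches could conceal a rare USA300 population. Cages with residents get analyzed separately. The evidence for exclusion is indirect, but I can at least check whether mismatches cluster by order.

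My recommendation waits for that typing. Any repeat needs nasal and fecal screening of every order, with separately housed shams.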